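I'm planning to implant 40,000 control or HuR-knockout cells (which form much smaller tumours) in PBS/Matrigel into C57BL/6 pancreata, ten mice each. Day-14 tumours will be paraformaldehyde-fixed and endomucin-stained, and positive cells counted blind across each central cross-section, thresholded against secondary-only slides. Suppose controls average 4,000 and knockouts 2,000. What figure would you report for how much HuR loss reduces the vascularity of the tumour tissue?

The number of endomucin-positive cells in a whole cross-section depends on two things: how densely vessels occupy the tissue and how much tissue the section contains. Vascularity refers to the first. Because the knockout tumours are much smaller, their central sections will contain fewer endothelial cells even if HuR has no effect on vessel density. Blinding and secondary-only thresholds do not correct for this.

The size difference needed to explain the whole result is modest. For similarly shaped tumours, central area scales with volume to the two-thirds power, so a knockout tumour with about 35% of the control volume, or 70% of the diameter, has half the area. That is well within the meaning of much smaller. As an illustration, 4,000 cells in a 40 mm² control section is 100 per mm². The knockout count of 2,000 would represent a 25% reduction in a 26.7 mm² section, no change in 20 mm², and a doubling in 10 mm².

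The choice of area also matters. Larger tumours may contain more necrosis, while small ones may contain proportionally more residual Matrigel or entrapped pancreas, which has its own endomucin-positive capillaries. These probably matter less than the overall size difference, but could distort a small remaining difference in density, so they should be excluded from both count and area.

No figure for reduced vascularity can be reported from these counts alone. They show 50% fewer endomucin-positive cells per central section, which could be entirely due to tumour size. The appropriate measure is positive cells per mm² of viable tumour, or endomucin-positive area fraction, calculated for each mouse from the same slides. The reduction is then one minus the ratio of knockout to control mean density, and it may prove to be zero or even negative.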